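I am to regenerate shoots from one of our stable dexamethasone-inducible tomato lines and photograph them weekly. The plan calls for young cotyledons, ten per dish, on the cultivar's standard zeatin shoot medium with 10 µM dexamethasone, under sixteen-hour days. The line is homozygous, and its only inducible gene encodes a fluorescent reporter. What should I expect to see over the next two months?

Continuous induction across a whole plate makes me think of overshoot, since too much of whatever drives a process can reduce its yield. Surplus capture beads can lower the signal from transfer RNA digested on them, possibly by getting in the enzyme's way.

Tomato lines with inducible PLT1 and WOX5 have such a problem at this very concentration. Dosed medium gives masses of stalled globular structures, whereas an alginate bead loaded at 10 µM on the upper leaf surface gives fewer embryos that can reach plant stage.

For that to happen, though, the inducer has to be driving embryo formation. Mine switches on a reporter. Regeneration comes from zeatin at its normal dose, so there is no induced embryo programme to overdrive. I expect ordinary callus and shoots, with fluorescence where the inducer reaches. I'll put the dexamethasone in the medium as planned.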